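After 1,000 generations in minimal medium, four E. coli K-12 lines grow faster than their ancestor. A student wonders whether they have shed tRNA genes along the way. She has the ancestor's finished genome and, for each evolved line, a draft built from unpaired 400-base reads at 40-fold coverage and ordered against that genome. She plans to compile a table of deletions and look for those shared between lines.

Question 1. What is the usual approach, and what is its flaw?

Answer. One calls every ancestral gene missing from a draft a deletion. Yet assembly and ordering alone lose about half of K-12's 86 tRNAs.

Question 2. Would shared absences indicate parallel evolution?

Answer. They would not, since the same tandem arrays vanish whole in each draft, along with most tRNAs in rRNA operons.

Question 3. What should she do?

Answer. She should align the drafts, score losses at repeat breaks as unresolved and investigate those in unique sequence. Resolving the repeats takes reads that span them, which extra coverage cannot provide.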